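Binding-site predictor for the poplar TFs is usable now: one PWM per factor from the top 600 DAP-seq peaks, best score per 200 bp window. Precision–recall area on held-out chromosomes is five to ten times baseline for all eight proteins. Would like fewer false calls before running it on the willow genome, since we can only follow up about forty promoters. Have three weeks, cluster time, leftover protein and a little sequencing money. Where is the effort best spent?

I'd put most of the effort into filtering candidates by conservation and testing binding directly on willow DNA. Even a good PWM gives mostly false calls genome-wide because unbound windows vastly outnumber bound ones, but you only need the top forty to be right.

- Start willow DAP-seq now if sequencing can come back within two weeks. Poplar and willow are close enough that your proteins should be good stand-ins, which an alignment of the DNA-binding domains will confirm. Aim for two replicates at 10 to 20 million read pairs each, plus a tag-only control, and cover fewer factors if money is tight. Check that the stored protein is still active with a pulldown and qPCR on a strong poplar peak.
- Meanwhile, scan willow promoters and favor those whose poplar ortholog has a strong peak, with the motif intact at the aligned position. This is probably your biggest free gain, though it misses willow-specific targets.
- Give the model two or three days. Train a gapped k-mer SVM such as LS-GKM on all reproducible peaks, with negatives matched for GC and repeats, including unbound windows with good motif matches. That captures flanking context your PWM misses. If a factor homodimerizes but its PWM covers only one site, you could also try adding full-length dimer matrices, built from aligned matches that share an enriched flanking word, though peaks alone may be too few. Let the halves differ, since in some tightly spaced MYB dimers one half stops resembling the monomer motif. I'd skip a neural network on this schedule.

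Judge the models by precision among the top forty or so held-out poplar promoters, since the overall precision-recall area can improve without helping your shortlist. Keep the PWM wherever a new model doesn't clearly win.

If the protein is dead or sequencing is too slow, rank by conservation and model score, then break ties with public poplar open-chromatin and coexpression data. Those are useful even with willow peaks in hand, because binding to naked DNA doesn't establish regulation. Concentrate the forty on your best-performing factors, and test ten before committing the rest.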